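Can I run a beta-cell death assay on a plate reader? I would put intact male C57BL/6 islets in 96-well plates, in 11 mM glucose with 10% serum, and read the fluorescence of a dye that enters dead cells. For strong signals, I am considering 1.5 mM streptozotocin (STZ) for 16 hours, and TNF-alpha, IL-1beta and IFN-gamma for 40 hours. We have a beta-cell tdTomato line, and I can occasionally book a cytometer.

You can, once you have established which cells are dying. The reader sums fluorescence from the whole well, and both your conditions kill non-beta cells. Sixteen hours in 1.5 mM STZ leaves hardly any islet cells alive, whereas 1 mM selectively reduces beta cells. With TNF-alpha and IFN-gamma at 1000 U/ml each and IL-1beta at 50 U/ml, expect about half the cells to be dead at 40 hours, drawn from both populations.

Use a cytometer booking to calibrate the plate.

1. Distribute equal numbers of similarly sized reporter islets into duplicate plates, one for each instrument.
2. Treat for 16 hours with vehicle or 0.5, 1 or 1.5 mM STZ, dissolving it at the last moment. Give the cytokine wells their own 40-hour control.
3. Read one plate as planned. From the other, collect the islets and the cells floating in the medium, disperse, and stain with FVS520.
4. Confirm that you can distinguish living tdTomato-positive cells, living tdTomato-negative cells and dead cells. A heat-killed sample should land in the dead gate.
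5. Leave the dead cells unassigned. The reporter disappears from dying beta cells, so a dead cell without it could be either type.
6. Use counting beads to check recovery and convert events to cells per well. For each type, survival equals living cells after treatment divided by living cells in vehicle.
7. Select an STZ dose at which beta-cell survival drops and non-beta survival holds. If both drop, reduce it.

Don't slip in 1.2 mM for extra signal without repeating these counts, as selectivity between 1 and 1.5 mM remains an open question. Recheck if you move to dispersed cells or short pulses, too.

Run your plates at the verified STZ dose, most likely 1 mM. Label the cytokine plate signal as islet-cell death, and use the cytometer for any beta-cell claim in that arm.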